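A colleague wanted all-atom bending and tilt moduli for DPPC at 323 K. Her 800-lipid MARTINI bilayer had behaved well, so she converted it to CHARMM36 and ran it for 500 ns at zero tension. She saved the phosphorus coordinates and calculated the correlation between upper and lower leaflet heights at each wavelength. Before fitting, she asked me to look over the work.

Two leaflets share their undulations only below a decoupling wavevector, qd, and that limit changes with the force field. For DPPC it is near 1.1 nm⁻¹ in MARTINI but 0.82 nm⁻¹ in CHARMM36, so her usable window, q < 0.9qd, now ends at 0.74 nm⁻¹.

With area a = 0.63 nm² per lipid, her box side is L = √(Na/2) ≈ 16 nm. Listing q = (2π/L)√(i² + j²) for integers i and j leaves two nonzero magnitudes in the window. She needs at least four to fit three parameters, and extending the run adds none.

I advised rebuilding with about 1,800 lipids and allowing a microsecond or more to approach 5% precision. She should calculate C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflets' Fourier amplitudes and fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], freeing qd alongside the bending modulus κ and tilt modulus κθ. Evidence for that size is limited, so she should recount using her fitted qd and enlarge again if necessary.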